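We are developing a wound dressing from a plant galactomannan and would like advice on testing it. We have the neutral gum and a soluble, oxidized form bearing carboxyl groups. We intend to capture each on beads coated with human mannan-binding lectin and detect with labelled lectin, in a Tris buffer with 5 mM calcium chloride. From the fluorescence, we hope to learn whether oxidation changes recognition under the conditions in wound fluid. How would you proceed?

Test whether the difference depends on the buffer before attributing a fixed loss to oxidation. With this lectin, carboxylated yeast mannan gives less signal than native mannan. Increasing calcium chloride from 5 mM to 30 or 100 mM narrows that gap without closing it, and leaves native signal unchanged. Whether your gum does the same needs checking.

1. Prepare Tris-buffered saline with 0.1% Tween-20 and 5, 30 or 100 mM calcium chloride. Include your working buffer if it differs, and a condition at the physiological calcium level relevant to wound fluid. Even 5 mM exceeds plasma calcium.

2. Dilute both polymers in each buffer, starting with 100 to 0.78 ng/mL. Confirm that the neutral gum gives a measurable response, and go lower if it stays at its ceiling. A saturated signal could conceal a change.

3. Keep each calcium level throughout capture, washing and detection. Run blanks for every buffer.

4. Subtract the matching blanks and compare the polymers at equal concentrations below saturation. See whether their gap changes across buffers.

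5. If it changes, run both in the 5 mM buffer with 75 mM extra sodium chloride, which matches the ionic strength of the 30 mM buffer. Equal recovery in those two points to a general salt effect.

6. If the gap is steady, keep your working buffer for routine comparisons. Otherwise, report every condition and call the difference buffer-dependent. In both cases, describe sandwich signal, since this assay does not measure affinity directly.

Resist choosing the buffer in which the polymers look most alike. Even for yeast mannan, it is unsettled whether the recovery involves calcium interacting with carboxylates or simply salt screening charge or changing polymer shape. High calcium could mask a loss that matters in a wound. Make the dressing decision from the measurements at wound-fluid calcium.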